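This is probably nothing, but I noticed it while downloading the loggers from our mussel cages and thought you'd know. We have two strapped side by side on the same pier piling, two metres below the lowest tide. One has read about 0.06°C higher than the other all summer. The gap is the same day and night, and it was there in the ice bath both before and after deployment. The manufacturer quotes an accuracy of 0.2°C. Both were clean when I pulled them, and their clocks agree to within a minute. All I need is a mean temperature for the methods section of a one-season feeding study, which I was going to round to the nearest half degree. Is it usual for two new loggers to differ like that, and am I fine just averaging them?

Yes, that's entirely usual, and you're fine averaging them. Two loggers each rated to 0.2°C could differ by as much as 0.4°C and still meet specification, so 0.06°C is good agreement. A constant gap that also appears in the ice bath before and after deployment is simply a small calibration offset, and it shows that neither has drifted relative to the other.

The average sits only 0.03°C from either logger, which is negligible when you round to the nearest half degree, so no correction is needed. When you calculate it:

- Trim the records to the dates of the feeding study, leaving out the ice baths and any time in air.
- Average the two loggers at each time point, then take the mean of that series.
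- Give the range or standard deviation over the season as well, since readers will want to know how much variation the mussels experienced.

For the methods, you could write: "Water temperature was recorded every [interval] by two loggers (stated accuracy ±0.2°C) mounted 2 m below the lowest tide. Their readings agreed to about 0.06°C and were averaged, giving a mean of [X]°C (range [Y] to [Z]°C) over the study."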